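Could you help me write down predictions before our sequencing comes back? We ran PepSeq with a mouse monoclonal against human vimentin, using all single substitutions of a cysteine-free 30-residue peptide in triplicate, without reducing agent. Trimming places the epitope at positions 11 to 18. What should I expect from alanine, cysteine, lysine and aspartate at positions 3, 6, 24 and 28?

Predict that cysteine will score below wild type at all four positions. Distance from the epitope does not make it neutral, and you should not expect an avidity gain from dimers. For alanine, lysine and aspartate, predict no consistent direction, but allow for large individual rises and falls.

When the Z scores arrive, proceed as follows.

1. Group all variants outside positions 11 to 18 by introduced amino acid, and plot them against the wild-type range.
2. Divide each flanking cysteine variant's Z by wild-type Z and take the median. This estimates your cysteine penalty.
3. Use the spread of the other groups to judge how far context alone moves scores.
4. Call a position critical only if most substitutions abolish binding. For a strong parent, use mean Z below 5 for at least 12 of 19, then check the calls against your trimming.

The cysteine expectation rests on few antibodies, and disulfide formation is only a possible explanation. Step 2 will show whether it holds for yours.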